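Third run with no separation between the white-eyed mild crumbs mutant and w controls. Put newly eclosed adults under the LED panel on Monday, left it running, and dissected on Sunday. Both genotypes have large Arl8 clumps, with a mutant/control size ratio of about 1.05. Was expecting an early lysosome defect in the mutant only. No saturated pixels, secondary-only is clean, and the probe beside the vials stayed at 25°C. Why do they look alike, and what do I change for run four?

Most likely, six days of continuous light has masked the difference. White-eyed flies lack screening pigment, so even w controls undergo heavy rhodopsin internalisation and form Arl8 clumps under constant illumination. That could swamp a mild crumbs defect, and your checks argue against heat, saturation and secondary background. Give them dark nights but keep the days bright, because the defect needs light and dim days may hide it too.

For run four, split newly eclosed siblings of each genotype between darkness, a 12:12 cycle at 2,100 to 2,500 lux, and the current panel. Use food containing carotenoids, which the phenotype also needs. Take a day 0 baseline, then sample about eight flies per group on days 3, 5 and 10. Measure light at the vials, dissect about six hours after lights-on, and handle the dark group under dim red light. Include phalloidin to distinguish early lysosome changes from degeneration.

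If controls are clean in darkness but clumpy under the panel, light is the cause. Use the dose and age at which controls stay clean and mutants differ with rhabdomeres intact, probably day 5 on the cycle. Lamps differ, so check that cycling controls have rows of Arl8 spots near the rhabdomere bases. Seeing neither rows nor clumps suggests too little light. If controls still clump, exclude light leaks at night, then reduce brightness or hours. A matched pigmented background is a last resort and needs its own calibration.

Clumps in both at day 0 and in darkness would point instead to the shared background or primary antibody, so try an independent control stock and spin down the antibody. If both stay clean through ten days of bright cycling, this allele may have no early Arl8 phenotype.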